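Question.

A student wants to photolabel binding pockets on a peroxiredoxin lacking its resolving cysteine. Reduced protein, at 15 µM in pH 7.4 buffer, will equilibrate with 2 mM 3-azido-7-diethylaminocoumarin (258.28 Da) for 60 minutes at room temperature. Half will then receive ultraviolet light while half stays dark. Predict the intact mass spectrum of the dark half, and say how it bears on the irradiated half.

Model answer. The equilibration is assumed to change nothing, yet it brings an unusually reactive group together with abundant reagent. Preparatory steps like this can convert part of a sample before the experiment officially starts. Similarly, a protein synthesized in blood cell lysate can pick up phosphates there, and so enter a degradation assay already on its way to a protected form.

Here the hour in the dark gives the active-site cysteine that head start. Unmodified protein will be scarcer than assumed, and labeling attributed to light will be overstated. Photolabeling also expels nitrogen, so mass alone could suggest a binding pocket where there is only a reactive thiol.

At millimolar concentration, azidocoumarin can modify this thiol within an hour, with no need for copper or alkyne. The dark spectrum should be searched for remaining parent, a sulfenamide at 258.28 − 28.01 = +230.27 Da, and sulfur loss at −32.06 Da. Their abundances must be measured. The student should widen the deconvolution below the parent, confirm that vehicle-only and thiol-blocked samples lack both new peaks, and credit light only with labeling beyond that in the time-matched dark half.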